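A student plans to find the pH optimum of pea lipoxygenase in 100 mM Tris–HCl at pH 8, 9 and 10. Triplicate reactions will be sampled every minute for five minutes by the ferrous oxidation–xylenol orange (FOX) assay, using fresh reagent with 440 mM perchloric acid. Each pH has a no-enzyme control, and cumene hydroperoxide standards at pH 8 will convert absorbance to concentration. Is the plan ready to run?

Many readers will ask whether the reactions might run out of substrate, but sampling every minute will expose any flattening and allow the early points to be used.

The weakness is that the variable under study travels with the sample into the measurement. A condition chosen to act on a process may also act on the method that detects it, and the result then combines both effects. Adding an overwhelming reagent helps only if it removes the differences that matter to detection.

Here pH is meant to act on the enzyme, but each buffer also enters the colour reaction. The pH 8 curve will exaggerate the more alkaline rates. An enzyme that peaks at pH 9 and falls slightly at pH 10 could appear to climb throughout, with close triplicates and straight time courses.

The plan is therefore not ready. Although the acid brings all these mixtures to about pH 0.5, the standard gives roughly twice the signal in Tris at pH 10 as at pH 8. The reason is unsettled. The student should prepare three sets of standards, each with a blank, from the same buffer batches and at the same concentration as the reactions. Mix 30 µL with 150 µL of reagent, wait 15 minutes at room temperature, and read at 570 nm. Fit each linear region separately, divide control-corrected absorbances by the matching slope, and only then locate the optimum.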